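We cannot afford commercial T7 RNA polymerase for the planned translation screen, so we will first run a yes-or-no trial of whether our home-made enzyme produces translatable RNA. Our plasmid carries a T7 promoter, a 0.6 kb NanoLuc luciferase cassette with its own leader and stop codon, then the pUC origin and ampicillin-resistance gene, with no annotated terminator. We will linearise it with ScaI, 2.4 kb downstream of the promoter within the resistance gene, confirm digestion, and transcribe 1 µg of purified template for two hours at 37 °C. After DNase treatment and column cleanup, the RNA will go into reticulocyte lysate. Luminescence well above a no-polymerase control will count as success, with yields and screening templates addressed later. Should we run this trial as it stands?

The trial needs only to show that the enzyme makes some translatable RNA, so the relevant risks are those that could give a false yes or no.

ScaI leaves blunt ends, avoiding the 3′ overhangs that encourage spurious initiation, and disrupting the resistance gene is irrelevant in vitro. Run-off transcription needs no terminator. The transcript will carry about 1.8 kb of vector sequence, including the origin, which could fold or cause early termination. However, all of this follows the NanoLuc stop codon, so even transcripts ending there would encode the complete enzyme.

No cap or poly(A) tail is described. That should reduce translation, but reticulocyte lysate accepts uncapped, untailed RNA, and NanoLuc is sensitive enough to reveal very inefficient synthesis. Double-stranded by-products could also dampen translation, but would have to suppress it by orders of magnitude to change the verdict. The column removes the magnesium, salts and nucleotides that would otherwise disturb the lysate. Home-made polymerase may bring RNase with it, although a preparation that destroyed essentially all its product would deserve to fail this test.

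A false positive would require light without transcription by the added enzyme. Residual plasmid, or any NanoLuc protein carried over with it, would appear in the no-polymerase control too. Continued transcription in the lysate would require both template and polymerase to survive DNase treatment and cleanup, and would still mean that the enzyme makes translatable RNA.

None of these risks undermines the yes-or-no reading, and yield can reasonably wait. I recommend running the trial as it stands.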